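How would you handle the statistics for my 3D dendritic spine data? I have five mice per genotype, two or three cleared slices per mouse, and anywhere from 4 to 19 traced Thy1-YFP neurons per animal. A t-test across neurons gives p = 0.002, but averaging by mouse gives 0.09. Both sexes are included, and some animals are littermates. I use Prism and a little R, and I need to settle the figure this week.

Use a mixed model with mouse as a random effect, and expect a result nearer 0.09 than 0.002. Genotype belongs to the mouse, so the neuron-level t-test overstates your evidence.

For spine density, enter one row per neuron, give every mouse and slice a unique ID, load lmerTest and run:

`lmer(density ~ genotype + sex + (1|mouse) + (1|slice), data = d)`

- Use Kenward-Roger degrees of freedom, available through emmeans. Expect roughly seven for genotype; dozens would suggest a coding error or a mouse variance estimated at zero.
- Add `(1|litter)` if several litters contain both genotypes. If genotypes come from separate litters, litter becomes the independent unit.
- Drop the slice term if its variance is zero, and skip the sex interaction, which ten mice cannot estimate usefully.

Prism's nested t-test is a good alternative if sex and litter are balanced. Your test on mouse means is also defensible, though it weights four neurons as heavily as 19. Commit to the model before seeing its p-value.

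For the figure, show neurons as faint dots with mouse means on top, using shapes for sex. Report the difference, its 95% confidence interval and both sample sizes. If the interval spans zero, call the result inconclusive. Settling it would take a new cohort sized in advance, since extra mice help far more than extra neurons.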